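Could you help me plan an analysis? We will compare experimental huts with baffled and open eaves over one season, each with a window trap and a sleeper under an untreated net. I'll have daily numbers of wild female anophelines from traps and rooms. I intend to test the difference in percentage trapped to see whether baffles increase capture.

Make the number trapped your main outcome. Baffles can leave fewer females in rooms and add about 20 points to that percentage without detectably improving catch. This isn't consistent between labs, so verify it at your site.

Run both arrangements nightly, rotating treatments and sleepers. For each species, estimate baffled-to-open ratios of trap counts and of room counts, controlling for hut, sleeper and date. Present both beside the percentage to show what drives it. Claim increased capture only when the trap ratio's confidence interval is wholly above one.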